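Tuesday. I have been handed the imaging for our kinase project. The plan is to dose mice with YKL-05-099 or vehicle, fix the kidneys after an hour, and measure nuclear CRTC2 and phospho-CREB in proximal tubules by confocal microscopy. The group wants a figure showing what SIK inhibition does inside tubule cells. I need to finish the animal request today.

These mice have parathyroids, so brighter nuclei could mean that the drug raised parathyroid hormone (PTH), switching on the whole pathway. Microscopy cannot identify that route. Reports of the rise conflict, so I'll measure serum PTH across 30 minutes to 24 hours, including fixation time.

I'll also request the unrelated inhibitor SK-124, its vehicle and separately timed PTH controls. If SK-124 moves CRTC2 into nuclei without raising PTH or phospho-CREB, while YKL-05-099 raises both, I'll call the phosphorylation probably hormonal and test that with receptor blockade.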